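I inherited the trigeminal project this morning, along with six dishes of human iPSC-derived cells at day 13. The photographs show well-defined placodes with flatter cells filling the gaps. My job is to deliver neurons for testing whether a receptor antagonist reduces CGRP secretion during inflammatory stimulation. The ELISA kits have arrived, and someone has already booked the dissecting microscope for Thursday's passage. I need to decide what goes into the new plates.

My instinct is to cut out clean placodes, but that would cost me the peptide I need to measure. Without their flat neighbors, which seem to maintain peptidergic identity, the neurons turn up RUNX1 and lose CGRP. Could I add rat astrocytes afterward? That would recover basal secretion without the response to inflammatory soup. Skipping the passage would preserve fate, but the dishes would overgrow.

So on day 15 I will move everything. I will make a gentle single-cell suspension with Accutase and put 200,000 cells/cm² on Matrigel, counting all cell types. I need medium with N2, B27 without vitamin A, BDNF at 20 ng/mL, ascorbic acid at 0.2 mM and forskolin at 2 µM. I will leave out antimitotics.

This method has had little replication, so at day 55 or later I will verify neuronal CGRP staining and compare 24-hour release in soup and vehicle, holding forskolin equal. I want a severalfold increase that sumatriptan suppresses before I try the antagonist.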